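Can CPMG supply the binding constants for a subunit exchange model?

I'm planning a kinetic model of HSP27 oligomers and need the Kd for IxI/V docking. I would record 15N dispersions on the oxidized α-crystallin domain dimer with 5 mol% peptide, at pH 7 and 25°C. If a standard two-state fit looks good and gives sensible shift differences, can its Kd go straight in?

Check it against an HSQC titration taken to about 95% saturation first. For this particular domain, fitting with equal free and bound R2 gives correct shifts but a Kd roughly tenfold high, probably because the bound peptide switches conformations and raises bound R2.

If the values conflict and groove peaks remain weak near saturation, verify your concentrations. Then float bound R2 with the bound fraction fixed near total peptide/(total sites + titration Kd). CPMG then no longer measures affinity independently, so put the titration Kd in your model.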